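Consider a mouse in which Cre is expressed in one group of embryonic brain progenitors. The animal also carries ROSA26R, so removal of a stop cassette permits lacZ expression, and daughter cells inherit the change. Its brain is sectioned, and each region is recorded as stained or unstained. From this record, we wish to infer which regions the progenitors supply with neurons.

Stained neurons equal descendant neurons multiplied by the fraction recombined and by the fraction of those detectably expressing lacZ. Zero staining therefore cannot establish zero descendants.

Test recombination timing and efficiency first, since well-driven ROSA26R labels most adult forebrain neurons. Expression may also fall short: qualitative evidence suggests unexplained misses in Fgf8-CreER and Fgf17-CreER lineages, even prenatally. Labs differ, so when absence matters, check your lineage against Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which labels neurons but omits progenitors. With driver, induction, age and sections matched, Tau-only label indicates a ROSA26R false negative.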